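Glance at the X-ray absorption spectrum of certain air-sensitive lanthanide compounds and you might discard a perfectly good sample as oxidized. The intact and oxidized forms peak at almost the same energy. Telling them apart takes a second clue, a faint shoulder belonging to the oxidized form.

Magnetic resonance has its own double. A peak that brain researchers assign to myo-inositol probably comes mostly from glycine in the mouse's lower spinal cord, so its rise can be misread as a reaction of the tissue's support cells. The physics differs, but in each case one location on an axis has two possible owners.

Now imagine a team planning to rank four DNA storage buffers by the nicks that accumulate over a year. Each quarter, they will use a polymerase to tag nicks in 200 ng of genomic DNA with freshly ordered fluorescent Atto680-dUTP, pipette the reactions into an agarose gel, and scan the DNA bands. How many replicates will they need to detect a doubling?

That calculation takes for granted that the band has a single owner. Where a second substance shares the spot, its signal is added in, and repetition only makes the wrong total more precise. Here, tagged DNA stands where myo-inositol did, and the hidden glycine is fluorescent impurity, which in some batches of Atto680-dUTP travels with genomic DNA. Background equal to the starting signal turns a doubling into a 50% rise. A change of batch could even mimic decay in storage.

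The spectroscopists must disentangle their signals, but this team can physically remove the unwanted one. They should send every stopped reaction through a P30 gel-filtration spin column, which holds back small molecules, and measure the DNA that emerges. Each new batch needs no-DNA and no-polymerase controls, run with and without cleanup. Once the cleaned controls are nearly blank, the scatter among cleaned pilot samples can set the number of replicates.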